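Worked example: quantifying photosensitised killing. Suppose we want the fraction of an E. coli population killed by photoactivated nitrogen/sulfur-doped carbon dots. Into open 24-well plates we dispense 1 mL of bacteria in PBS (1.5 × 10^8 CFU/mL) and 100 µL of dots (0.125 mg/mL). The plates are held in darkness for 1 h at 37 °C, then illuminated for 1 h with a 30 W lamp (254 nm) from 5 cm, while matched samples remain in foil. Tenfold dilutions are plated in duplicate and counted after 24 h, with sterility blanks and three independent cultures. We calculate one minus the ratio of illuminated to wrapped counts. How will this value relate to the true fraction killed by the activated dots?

I start with what differs between the two arms. Foil prevents activation of the dots, but it also shields the bacteria from everything else the lamp does. At 254 nm, DNA absorbs directly and forms pyrimidine dimers, so this is a germicidal lamp.

Is the dose large enough to matter? Roughly 10 mJ/cm² kills several logs of E. coli. A 30 W lamp at 5 cm plausibly delivers several mW/cm², giving roughly 10,000 mJ/cm² or more in an hour. The plates have no lids to absorb it, PBS is essentially transparent, and the liquid is only about 6 mm deep.

Could shielding rescue the cells? The dots, at about 11 µg/mL after dilution, and the bacteria both attenuate UV, but I would expect a severalfold reduction, against a roughly thousandfold excess dose. The dots might even protect slightly. Warming and evaporation from the open wells could add stress, but are minor beside the DNA damage.

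I therefore expect a value of essentially 1, with few or no colonies from illuminated wells, whether or not the dots do anything. It will overestimate killing by the activated dots, probably grossly, and their true contribution cannot be recovered from these counts. I would add illuminated and wrapped wells without dots, but at this dose the light-only control would also be virtually sterile. I would therefore switch to a wavelength the dots absorb and the cells tolerate, perhaps 365 to 450 nm, and compare illuminated survival with and without dots, each normalised to its dark control.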